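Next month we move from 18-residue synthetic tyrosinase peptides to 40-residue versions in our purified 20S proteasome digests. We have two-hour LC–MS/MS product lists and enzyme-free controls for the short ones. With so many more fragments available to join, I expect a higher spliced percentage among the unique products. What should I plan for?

Plan for a lower share, tentatively 17–24%. Products keeping an original substrate end are about half spliced, internal ones roughly 13%, and extra length adds only interior, so counting pairings misleads. Analyze the classes separately and forecast with 0.5w + 0.13(1 − w), where w is the end-containing fraction of unique products. I assumed 0.1–0.3, which you should check in a pilot.

Digested synthesis impurities can also look spliced while escaping your controls. Search undigested stocks for faulty precursors, exclude products sharing their junctions, and confirm key products with independently synthesized substrate.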